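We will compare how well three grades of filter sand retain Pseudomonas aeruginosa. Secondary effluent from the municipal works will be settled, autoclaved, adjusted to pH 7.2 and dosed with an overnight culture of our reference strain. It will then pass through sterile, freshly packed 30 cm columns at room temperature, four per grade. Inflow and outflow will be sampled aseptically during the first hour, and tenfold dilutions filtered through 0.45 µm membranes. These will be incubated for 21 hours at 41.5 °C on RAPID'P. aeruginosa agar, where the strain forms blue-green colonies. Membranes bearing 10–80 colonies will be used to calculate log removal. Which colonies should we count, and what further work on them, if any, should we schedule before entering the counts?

Start with what can reach the membrane. The effluent originally holds many organisms, but it is autoclaved, the columns are sterile, and sampling is aseptic. The only living thing deliberately added is your reference strain, whose appearance on this agar you already know.

Could a sewage organism mimic it? In untreated effluent that would justify confirmation, but here it would have to survive autoclaving and then grow on selective agar at 41.5 °C. A column running for weeks might acquire a foreign community or shed its own biofilm. One hour allows little opportunity for either, or for much multiplication of your strain.

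Now consider the incubation. A few degrees hotter, recovery would fall steeply, while cooler conditions might rescue some injured cells. Your strain grows at the chosen temperature, however, and a brief passage through sand at neutral pH should cause little injury. Any proportional shortfall shared by inflow and outflow cancels in the ratio.

Reading much earlier could miss colour that develops after growth, and reading much later would let colonies merge. At 21 hours, with no more than 80 colonies, you should sit comfortably between those problems. Counts near ten are noisy, but identifying the colonies would not make them more precise. Nor would it help distinguish the grades, since that depends on the variation among your four columns.

Count all the blue-green colonies, including small or paler ones, on membranes bearing 10–80, and enter the counts directly. Schedule no subculture, biochemical confirmation or PCR. My one precaution would be to pass some undosed autoclaved effluent through the columns beforehand and filter it as a blank, which should show no growth. I am very confident that this is sufficient, because the design already settles the identity of the colonies about as well as routine confirmation could.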